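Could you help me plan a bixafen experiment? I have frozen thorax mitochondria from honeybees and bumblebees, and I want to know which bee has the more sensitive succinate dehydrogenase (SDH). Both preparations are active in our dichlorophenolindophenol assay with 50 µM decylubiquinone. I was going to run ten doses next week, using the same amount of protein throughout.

An IC50 for a quinone-site inhibitor depends on how much quinone and enzyme activity the cuvette contains. Your decylubiquinone would compete with bixafen, possibly to a different extent in each bee. Use succinate:cytochrome c reductase with no added quinone.

1. Dilute both preparations to matching uninhibited SDH activity in 20 mM phosphate, pH 7.5, with 0.1 mM EDTA, 0.5 mM cyanide and 3 µM rotenone.
2. Incubate with 10 mM succinate, followed by bixafen from nanomolar levels upward as solubility allows. Hold DMSO constant.
3. Add 40 µM oxidized cytochrome c and record at 550 nm. Subtract the rate with 10 mM malonate, normalize to vehicle, and fit the IC50.
4. Run everything again on 20 mM glycerol-3-phosphate, which feeds endogenous quinone and complex III independently of SDH.

The last step matters especially here, because bixafen can also inhibit honeybee complex III. A control IC50 over tenfold higher supports SDH as the target. If the gap is small, assay glycerol-3-phosphate dehydrogenase and complex III separately, and report that both respiratory complexes may contribute.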